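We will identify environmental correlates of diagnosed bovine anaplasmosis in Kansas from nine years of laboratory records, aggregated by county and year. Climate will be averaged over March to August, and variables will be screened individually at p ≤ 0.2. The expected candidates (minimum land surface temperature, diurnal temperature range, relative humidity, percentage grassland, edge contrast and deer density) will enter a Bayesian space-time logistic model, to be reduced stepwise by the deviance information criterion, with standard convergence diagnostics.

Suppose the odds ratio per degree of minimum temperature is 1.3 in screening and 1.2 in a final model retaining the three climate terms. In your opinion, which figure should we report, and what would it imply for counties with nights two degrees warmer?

Screening estimates absorb the effects of correlated variables, whereas the final model adjusts for the other climate terms and for space-time structure. Minimum temperature, diurnal range and humidity are related, so collinearity could destabilize selection. Here, however, all three were retained, and the estimate shrank modestly without changing direction, as expected from ordinary adjustment. Any precision lost to their overlap will appear in the credible interval.

Report 1.2 with that interval. Counties with March to August nights two degrees warmer would have 1.2² = 1.44 times the odds of diagnosed anaplasmosis, or about 44% higher odds, with the other terms held constant. This is a county-level association with diagnosis.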